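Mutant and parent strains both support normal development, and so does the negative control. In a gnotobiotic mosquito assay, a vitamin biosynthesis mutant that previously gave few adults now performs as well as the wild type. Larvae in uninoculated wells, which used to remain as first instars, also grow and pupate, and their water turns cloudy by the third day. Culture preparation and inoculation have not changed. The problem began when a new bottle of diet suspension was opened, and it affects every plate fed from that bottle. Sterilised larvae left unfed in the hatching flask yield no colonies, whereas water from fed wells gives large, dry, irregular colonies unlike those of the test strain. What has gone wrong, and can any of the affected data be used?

The new bottle of diet is almost certainly contaminated. Unfed larvae are clean, whereas everything fed from that bottle grows, and the large, dry, irregular colonies suggest a Bacillus whose spores survived inadequate sterilisation. A live contaminant can support development and supply the missing vitamin, which explains both the control and the mutant.

To confirm this, spread 100 µl of the diet on LB agar, inoculate some into broth and incubate diet in sterile water without larvae, alongside a water-only control. Allow up to three days at 30°C. Growth after heating a sample at 80°C for ten minutes supports a spore former. If the bottle is clean, test the water and dispensing equipment used for feeding.

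None of the plates fed from that bottle can be used to compare strains, including wild-type wells and those that look clear. The contaminant's effect cannot be subtracted, and the results say nothing against the original phenotype. Earlier runs stand if their negative controls remained sterile and arrested.

Discard the bottle and quarantine others from its batch. Prepare fresh diet by the previously successful method, checking the sterilisation cycle. If autoclaving, use small, well-dispersed volumes at 121°C for 20 to 30 minutes, since clumps protect spores. Irradiated diet is the fallback, though it needs revalidating with both strains. Make single-use aliquots and test each batch before repeating the experiment.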